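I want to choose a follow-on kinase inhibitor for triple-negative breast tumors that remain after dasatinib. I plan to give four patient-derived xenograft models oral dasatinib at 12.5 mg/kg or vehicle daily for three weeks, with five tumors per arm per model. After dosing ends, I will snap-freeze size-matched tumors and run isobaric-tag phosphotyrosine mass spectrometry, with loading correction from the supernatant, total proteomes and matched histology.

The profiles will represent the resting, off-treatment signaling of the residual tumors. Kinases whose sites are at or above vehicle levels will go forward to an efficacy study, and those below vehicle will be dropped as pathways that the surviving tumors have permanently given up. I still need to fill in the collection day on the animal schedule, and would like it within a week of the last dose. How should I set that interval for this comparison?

Dasatinib binds reversibly and clears from plasma within hours, so at this dose I expect direct inhibition to fade within a day or two. Collecting earlier risks making SRC family and EPHA2 sites look abandoned when they are merely inhibited. Feedback could then overshoot for several days, which argues for the end of the week.

But what will I be freezing by then? Three weeks of dasatinib may restrain many cells without killing them. The residual tumor could hold recovering cells, still quiescent cells, dying regions and mouse stroma. Whichever cells regrow first will increasingly dominate the lysate, so waiting trades drug effects for regrowth effects. Size matching could also favor the treated tumors that responded least.

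The stroma matters especially here. Macrophages, platelets and fibroblasts are rich in dasatinib targets, and many kinase phosphopeptides are identical in mouse and human. If treatment depletes those cells, a site could stay below vehicle long after washout while being fully active in the cancer cells. A more fibrotic remnant could push a stromal kinase onto my list instead. Supernatant correction handles unequal loading but cannot tell me whose peptide I measured. My total proteomes and histology can at least reveal shifts in mouse content and necrosis, so I need no extra assay for that.

What no interval fixes is the word permanently. A low site on one day could be lost, slowly recovering or diluted, and I cannot distinguish these from a single harvest. Splitting five tumors across several days would leave too few at each to establish a trend. The rule for dropping kinases is therefore asking more than this design can give.

I will collect both arms seven days after the last dose, keeping all five tumors per arm, and describe the profiles as signaling after one week off treatment. I am confident direct inhibition will be gone, but much less sure that signaling will have settled. I will treat shared mouse and human sites as unresolved wherever stromal content differs between arms. Kinases at or above vehicle can otherwise go forward, while those below will be deferred, with no claim that the tumors have given them up.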